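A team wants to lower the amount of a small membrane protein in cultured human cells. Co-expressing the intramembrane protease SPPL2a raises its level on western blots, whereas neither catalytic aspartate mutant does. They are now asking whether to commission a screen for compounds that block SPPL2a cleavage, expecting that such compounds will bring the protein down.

Most people would first subtract mutant from wild type and call the difference proteolysis. But suppose, roughly, that level = baseline + cleavage effect + protection by binding. Either aspartate mutation can erase both added terms, so subtraction cannot separate them.

Isolating cleavage therefore requires a mutant that keeps both aspartates yet cannot cut a known substrate, such as a validated PAL-motif mutant. Subtracting baseline and scaling gives R = (mutant − vector)/(wild type − vector). Measure binding by co-immunoprecipitation too. If binding persists and R is near one, cleavage is unnecessary, and the screen would target the wrong activity.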